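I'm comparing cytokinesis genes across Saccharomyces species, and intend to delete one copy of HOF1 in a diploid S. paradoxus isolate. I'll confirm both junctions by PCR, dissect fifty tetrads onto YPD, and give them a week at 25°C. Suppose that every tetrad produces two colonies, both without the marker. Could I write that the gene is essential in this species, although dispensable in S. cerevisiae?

That sentence would turn death under one set of conditions into a property of a species. Lowering the temperature feels like giving a mutant every chance, but the temperatures at which it survives can differ between media, and rich medium is not guaranteed to be the most forgiving. More tetrads only repeat the same test. Your result would show that the deletion spores fail on YPD at 25°C, and you could end up reporting an evolutionary difference that is really a difference in plates.

S. cerevisiae itself can give exactly your pattern. In the W303 background, hof1Δ spores are inviable on YPD at 25°C, yet most grow on synthetic glucose medium at that temperature. The cause is unknown, and some other backgrounds tolerate the deletion better, so I can't predict your isolate's behaviour.

To find out, spread tetrads from a single sporulation across YPD and nonselective synthetic complete glucose plates, at 25°C and at a cooler temperature. Compare the ratios of mutant to wild-type colonies, waiting long enough for small ones to appear. A ratio near one in any condition would refute essentiality, whereas uniform failure would support it for the conditions tested. If synthetic plates rescue your spores, as they do those of W303, use them for all further dissections and keep the segregants on them.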